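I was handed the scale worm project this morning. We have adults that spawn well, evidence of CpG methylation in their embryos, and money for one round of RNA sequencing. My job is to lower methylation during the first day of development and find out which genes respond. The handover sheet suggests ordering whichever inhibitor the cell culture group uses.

What would their choice tell me? It would say little, since cytidine analogs don't even carry over dependably between worms. Decitabine demethylates Platynereis larvae, though they later die, and it keeps Owenia eggs from dividing. Azacytidine wrecks Owenia development with no detectable demethylation, so I can't use sick larvae as my readout either.

I need a side-by-side pilot. Zebularine goes in at 10, 25, 50 and 100 µM, although I may get only the few percent it gives in Owenia. GSK-3484862 goes in at 5 µM, because it strips most methylation from Nematostella embryos and leaves them looking healthy. Whether it works in annelids is something I'll have to check.

I'll split at least three crosses, with solvent controls, and score cleavage, gastrulation, survival and larval organs. Then I'll get the proportion of methylated CpG calls from shallow enzymatic methyl sequencing, including conversion controls.

I want the lowest dose that dependably lowers that proportion in larvae that gastrulate and stay patterned, even if stunted. The average paired drop, d, and the standard deviation of the drops, s, set my budget at about 8(s/d)² + 2 crosses for 80% power. The RNA can wait until I know those numbers.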